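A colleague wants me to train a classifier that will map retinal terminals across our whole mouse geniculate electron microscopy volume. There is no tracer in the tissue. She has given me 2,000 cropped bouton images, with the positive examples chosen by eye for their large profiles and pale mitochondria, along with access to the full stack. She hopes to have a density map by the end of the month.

A rushed map could show interneuron terminals as retinal while scoring well against equally mistaken annotations. Those dendritic terminals, F2 boutons, can be big and pale too, so my positives are only putative. I'll reopen each in the full stack, looking for synapses onto it and following its stalk. Anything that receives as well as makes synapses, or joins an interneuron dendrite, becomes a negative. Unclear cases stay out of training. Since other groups' experience is mixed, I'll count the changed annotations to see whether our tissue has this problem.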